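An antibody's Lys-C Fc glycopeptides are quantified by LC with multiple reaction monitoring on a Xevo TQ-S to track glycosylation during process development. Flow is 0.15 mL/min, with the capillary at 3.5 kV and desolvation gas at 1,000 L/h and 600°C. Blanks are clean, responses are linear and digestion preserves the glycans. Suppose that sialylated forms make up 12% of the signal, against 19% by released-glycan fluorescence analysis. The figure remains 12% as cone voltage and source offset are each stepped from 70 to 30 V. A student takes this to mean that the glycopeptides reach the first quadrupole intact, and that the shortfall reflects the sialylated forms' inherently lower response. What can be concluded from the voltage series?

The student has tested a sensible suspect. Sialic acid is easily lost through collisions in the source, and if cone voltage or source offset were driving that loss, lowering them should have raised the sialylated fraction. A steady 12% is good evidence that neither setting causes the shortfall over the range tested. Clean blanks, linear responses and glycan-preserving digestion also dispose of carryover, saturation and loss during digestion.

The claim that the ions arrive intact goes further, because any loss independent of those voltages would give the same flat result. The ions first pass through the spray and heated desolvation gas, and those conditions were never varied. Gas at 600°C and 1,000 L/h is aggressive for only 0.15 mL/min. Evaporation keeps droplets well below the set temperature, but that protection ends as they dry, and sialyl linkages are heat-labile. Thermal loss ahead of the cone therefore remains a credible risk. It could also go unnoticed, since the products would appear in the neutral glycoforms' transitions at the sialylated parents' retention times, where they might be ignored or merged with genuine peaks.

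Lower inherent response is plausible too. Sialylation can alter ionization, charge-state distribution and the yield of the monitored fragment. However, both explanations predict linear responses and a voltage-independent 12%, and both could contribute. Applying a response factor now could build a source-dependent loss into an assay meant to track process changes.

The series thus shows only that the shortfall is insensitive to these two voltages between 30 and 70 V. Before attributing it to response, I would ask for the same digest to be rerun at low voltages with desolvation temperature stepped down toward 300°C, following absolute areas as well as the fraction. Recovery toward 19% with rising sialylated signal would indicate thermal loss, while another flat result would considerably strengthen the student's reading.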